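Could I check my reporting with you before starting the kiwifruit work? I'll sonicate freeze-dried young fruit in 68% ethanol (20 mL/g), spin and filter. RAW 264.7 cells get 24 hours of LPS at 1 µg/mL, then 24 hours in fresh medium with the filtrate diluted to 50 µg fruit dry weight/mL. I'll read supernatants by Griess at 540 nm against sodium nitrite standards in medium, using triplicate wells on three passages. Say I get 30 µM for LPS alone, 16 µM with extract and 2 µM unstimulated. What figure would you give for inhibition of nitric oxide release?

Let's follow the nitric oxide. LPS induces the synthase on day one, and we discard that day's nitrite with the medium. The enzyme keeps working on day two, so we measure output from already activated cells. Some becomes nitrate, which Griess misses, but that share should be similar across wells.

Could we simply be losing cells? Our filtrate represents 50 mg of fruit per mL, so we dilute it 1,000-fold, leaving 0.068% ethanol and under 50 µg/mL of fruit solubles. Neither is likely to disable half the macrophages, and a matched vehicle and viability reading would document that.

Next, the nitrite must survive and form the dye. Kiwifruit ascorbate can interfere here, and our standards contain none. However, at roughly 5 to 20 mg per gram of dry fruit, we add only about 1 to 6 µM, most of which will oxidize during 24 hours in warm medium. That is too little to explain a missing 14 µM, and the phenolics are similarly dilute. Extract colour at 540 nm should also be negligible.

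We can therefore subtract the unstimulated baseline, giving 28 µM for LPS alone and 14 µM with extract. We report 50% inhibition of LPS-induced nitric oxide release, measured as nitrite, at 50 µg fruit dry weight equivalents/mL applied for 24 hours after stimulation.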